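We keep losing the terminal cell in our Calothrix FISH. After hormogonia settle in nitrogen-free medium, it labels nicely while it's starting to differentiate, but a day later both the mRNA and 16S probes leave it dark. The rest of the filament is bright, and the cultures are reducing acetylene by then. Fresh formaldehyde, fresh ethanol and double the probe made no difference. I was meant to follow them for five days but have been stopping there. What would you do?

I'd add a permeabilization step, because that terminal cell has almost certainly become a mature heterocyst that your probes can't enter. It lays down polysaccharide and glycolipid layers as it matures, which fits the onset of acetylene reduction. A working heterocyst still has ribosomes, so losing 16S as well points to access, and more probe won't help.

Take one fixed batch from the first dark day and try lysozyme at 1, 5 and 10 mg/mL in Tris-EDTA, pH 8, for 30 minutes at 37°C, alongside an untreated sample and some younger filaments. Use RNase-free reagents and coated slides, since digested filaments detach easily. Screen with 16S alone and choose the mildest treatment that lights up the terminal cells while preserving their neighbors. If lysozyme isn't enough, add a few minutes in 0.1% Triton X-100 or follow with achromopeptidase. Then confirm that the mRNA signal survives in young filaments, and include a nonsense probe because envelopes can bind probe. If you use HRP-labeled probes, short, directly labeled oligos will enter much more easily.

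Check the dark cells in brightfield too. A thick wall and a polar granule support a mature heterocyst, whereas an empty or collapsed cell suggests senescence or damage. That is less likely this early, but may matter by day five. Weak pigment autofluorescence is normal in heterocysts and doesn't mean they are dead.

Meanwhile, collect the full five days, because the dark phase may be temporary. Anabaena heterocysts can label again as they age, probably because the envelope gets leakier. Calothrix may differ, so try 16S on an aliquot from each day with ethanol alone, and stage any late positives in brightfield before calling them new proheterocysts. Fix the rest as usual and store in 70% ethanol at −20°C while you work out the conditions, then check them on the oldest sample, which may need less digestion. Score mRNA only in terminal cells that are 16S positive, and report the fraction that remain unreadable at each time so they aren't counted as having switched off. Late positives may represent only an aging subset.

If no treatment opens the heterocysts without destroying the filament, hybridize to sections, which cut through the envelope. RT-qPCR on parallel samples would also preserve the time course, though without telling you which cells are expressing.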